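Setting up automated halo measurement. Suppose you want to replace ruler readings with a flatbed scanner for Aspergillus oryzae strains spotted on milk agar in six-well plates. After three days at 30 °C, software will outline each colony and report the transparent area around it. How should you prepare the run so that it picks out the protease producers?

Watch for zero or tiny clear areas. On ordinary protein plates at 30 °C, A. oryzae covers its halo with mycelium, so expect scanned wells to undercount producers too. Use nitrate-free skim milk agar to catch weak activity, and refrigerate the three-day cultures at 4 °C for seven days before the final scan. This timing is workable in dishes, although its advantage over earlier scans or other holds is unsettled. Scan on days 2 and 3 as well to see whether it helps in wells, and send any negative that matters for a supernatant assay.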